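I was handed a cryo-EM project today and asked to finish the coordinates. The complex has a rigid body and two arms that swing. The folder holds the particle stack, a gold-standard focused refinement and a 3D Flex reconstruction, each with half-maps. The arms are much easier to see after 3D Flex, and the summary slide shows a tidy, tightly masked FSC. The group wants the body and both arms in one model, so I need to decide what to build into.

First I must plot the 3D Flex FSC with no mask and read it to the very last shell. Its two halves went through the same deformation model, so they could agree on noise. If that agreement lives mainly in the solvent, the curve on the slide has had the evidence cut away. A noise-substituted version would only deal with mask effects.

I'll use unfiltered halves and compute Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) over their Fourier coefficients, shell by shell. The focused refinement gets the same treatment as my baseline, and then I'll repeat both with one tight mask.

I expect the unmasked curves to drop sooner. What would worry me is a tail that levels off above zero, humps or climbs while the baseline stays flat. I'd write down where that begins. If the baseline does it too, I should hunt for something they share, starting with duplicated particles.

Next I'll compare local resolution and actual density in the body and in each arm. With a flat tail and better density, I can refine into the flexible map as far as its local resolution allows.

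With a bad tail, I won't believe anything at the onset or finer. I could still place an arm whose resolution is comfortably coarser than that. I'd low-pass the flexible map to the arm's resolution, or slightly coarser, and fit a predicted structure under distance restraints, reading nothing into side chains. Final refinement of everything would be against the focused map, with reference restraints holding the arms together.

Afterward I'll see whether the helices sit in the filtered density and run a model-map FSC against the focused map. My write-up needs the masked and unmasked plots and a note of which map supported what.

I may find nothing wrong. It isn't established how common this is or how much it alters protein density, and even a flat tail wouldn't rule out bias.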